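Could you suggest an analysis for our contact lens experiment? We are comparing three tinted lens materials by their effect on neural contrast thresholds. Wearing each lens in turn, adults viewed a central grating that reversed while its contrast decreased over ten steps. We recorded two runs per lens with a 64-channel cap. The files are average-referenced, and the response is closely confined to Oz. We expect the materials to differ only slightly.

I would re-reference first, since small differences demand repeatable thresholds. Your present reference leaves most shared posterior activity in place, where it masks weak responses.

Interpolate faulty channels, then subtract the average of Oz, O1, O2, POz and Iz from each electrode. This works like a Laplacian, sacrificing some response to cancel what can be a larger share of the noise. Estimate thresholds from the single electrode with the best high-contrast z-scores, because those five now sum to zero. The benefit for lens testing is unestablished, so compare both references on z-scores and repeatability before comparing materials.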